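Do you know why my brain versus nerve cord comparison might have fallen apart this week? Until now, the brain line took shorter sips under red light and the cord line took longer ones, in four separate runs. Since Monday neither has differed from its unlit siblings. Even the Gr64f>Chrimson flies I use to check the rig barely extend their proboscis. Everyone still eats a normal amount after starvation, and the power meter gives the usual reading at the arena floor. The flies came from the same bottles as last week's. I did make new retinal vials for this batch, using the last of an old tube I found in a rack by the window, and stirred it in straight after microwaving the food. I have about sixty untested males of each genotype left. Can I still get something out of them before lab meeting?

Yes, probably, if you have three days. Your Gr64f failure points to bad retinal, since age, sunlight and hot food all degrade it, and refeeding should rescue the flies.

- Borrow or buy fresh all-trans-retinal and mix it to 0.4 mM in food cooled until comfortable to hold.
- Move the males onto it today, in foil-wrapped vials.
- Test a few Gr64f flies after two days. Once they extend strongly, run thirty lit and thirty unlit per line.
- If they remain weak, wait another day or two, then check pulse timing and Chrimson expression before using the rest.

If the meeting comes sooner, show your four good runs, and exclude this week's because the positive control failed. If your cord line is a Trh-Gal4/tsh flip-out, image its brain before crediting the cord, since a few lateral subesophageal and posterior lateral protocerebral neurons can remain labelled and might lengthen sips.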